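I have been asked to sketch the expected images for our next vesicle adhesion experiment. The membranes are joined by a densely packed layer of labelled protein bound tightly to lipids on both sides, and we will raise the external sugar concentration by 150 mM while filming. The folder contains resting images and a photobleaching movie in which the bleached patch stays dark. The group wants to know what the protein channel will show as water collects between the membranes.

My instinct is to leave it uniformly bright, but that movie only tells me about thermal motion. A swelling water pocket stretches bonds and drives them sideways far harder, so even a packed layer can give way intact. I will draw dark holes on an even background. Crowding hinders water and solute in the gap, so I will keep the holes small and near the edge. Since evidence for bond conservation is modest, I will also track summed, background-subtracted protein signal. A steady total supports displacement, while loss beyond bleaching suggests breakage.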